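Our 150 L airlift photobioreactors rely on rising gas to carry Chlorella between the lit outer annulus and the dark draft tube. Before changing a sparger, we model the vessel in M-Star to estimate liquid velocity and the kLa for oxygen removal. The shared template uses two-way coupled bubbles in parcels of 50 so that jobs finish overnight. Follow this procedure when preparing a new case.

1. Set the third-law coupling exponent to 1. Parcel force scales as bubble count raised to this power, and M-Star's customary 0.5 makes 50 bubbles push like seven, costing about half the circulation.
2. Check mean velocity against a run that tracks bubbles singly. Agreement in kLa is insufficient, because sluggish liquid holds gas longer and leaves kLa nearly unchanged.
3. When modelling production vessels, inspect the free surface and confirm that local gas fractions stay below one. Full coupling can overload single grid cells at that scale, requiring a slightly lower exponent.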